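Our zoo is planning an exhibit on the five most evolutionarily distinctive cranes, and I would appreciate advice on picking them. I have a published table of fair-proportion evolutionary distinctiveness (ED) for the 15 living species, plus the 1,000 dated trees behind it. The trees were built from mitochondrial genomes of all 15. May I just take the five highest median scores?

Yes, take the five highest medians. A published ED table needs more care when some species were absent from the phylogeny and had their scores imputed from relatives. Such values can be too high or too low, depending on the rule used, and should not compete directly with values calculated from branches. All 15 of your cranes were sequenced and placed in the trees, so nothing was imputed and there is nothing to rebuild.

Match the table's names to the tree tips and your current checklist, and then sort it. To see how firm fifth place is, run picante::evol.distinct with type = "fair.proportion" on each supplied tree and count how often each crane lands in the top five. If two keep swapping places, either is a defensible choice for the exhibit.

Should you later cover a bird family with unsequenced members, check any imputed scores against a recalculation on complete trees, since reports on their accuracy are mixed. For the cranes, the published ranking will serve.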